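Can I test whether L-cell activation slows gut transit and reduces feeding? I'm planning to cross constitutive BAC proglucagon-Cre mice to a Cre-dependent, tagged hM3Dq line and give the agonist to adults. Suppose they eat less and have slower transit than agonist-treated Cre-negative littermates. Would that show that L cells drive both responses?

Not with that driver alone. Besides α-cells and some brain neurons, it marks GLP-1-negative stroma in mouse small-intestinal villi, so your receptor could be there too. Newborn checks and direct promoter reporters miss this.

Stain duodenum from both genotypes at your testing age for the tag and GLP-1, scoring the lamina propria separately by position, shape and hormone. Vimentin and α-smooth muscle actin co-stains each help identify a subset. If stroma carries the receptor, a sensible control is an epithelium-restricted driver: test whether it reproduces both responses.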